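Read hastily, an unlabeled neuron in a mouse tracing experiment is one that sends no axon to the injection site. But small injections below the developing cortex miss its earliest-born neurons. Classifying those cells by their lack of label can reverse the apparent birth order of two cell classes.

Cell culture offers a related trap. After delivery of three or more plasmids, one glowing marker seems to vouch for the rest, although many cells express only some. Nobody knows why. In both settings, a tool's reach has to be measured cell by cell.

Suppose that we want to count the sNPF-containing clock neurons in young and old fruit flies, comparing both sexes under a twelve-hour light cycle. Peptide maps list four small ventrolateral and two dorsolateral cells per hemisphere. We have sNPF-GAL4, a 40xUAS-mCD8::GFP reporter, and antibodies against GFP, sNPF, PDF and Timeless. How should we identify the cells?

Counting green cells would ask the driver to be exhaustive, like the tracer, and to vouch for another molecule, like the plasmid marker. Every cell it skipped would be recorded as lacking peptide.

One sNPF-GAL4 line skips nearly all of them. Even with this reporter and antibody staining, expect about zero per hemisphere in females and under 0.5 of each group in males, though the counts come from few animals. Instead, fix brains about 20 hours after lights-on, locate the clock neurons with Timeless and PDF, and score sNPF staining within them. If you also want the driver for later work, score GFP in those identified cells separately for each age and sex, using mushroom body fluorescence to confirm that the cross and staining worked.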